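A mouse whose preference for sugar water drops after an injection seems to have lost its pleasure in sweetness. Yet it may be drinking as much sugar as ever. An unfamiliar injection can increase plain water drinking, probably through stress, and that swells the total intake by which sugar intake is divided.

Microscopists can be similarly misled by Fura-2, a calcium dye read at two wavelengths. Dividing one signal by the other is meant to cancel fading, but the two can fade unequally, making steady calcium appear to change. In both cases, something besides the property of interest moves the top and bottom of a fraction by different proportions.

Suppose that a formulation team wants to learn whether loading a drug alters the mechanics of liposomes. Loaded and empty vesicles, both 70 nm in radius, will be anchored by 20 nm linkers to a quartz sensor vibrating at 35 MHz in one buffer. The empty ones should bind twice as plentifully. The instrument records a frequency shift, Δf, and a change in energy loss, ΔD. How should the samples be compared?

The tempting measure is ΔD/|Δf|. But the amount bound, like the injection or the fading, affects its two parts unequally. For tethered spheres, |Δf| keeps pace with coverage, while ΔD grows only as about coverage^0.85. Empty vesicles would look 10% less dissipative even if the drug did nothing.

Mice can be habituated, and a dye's drift can be fitted before stimulation, but this drift accompanies the binding itself. The ratio follows |Δf|^−0.15 even at very low coverage, so the straight-line extrapolation used for directly adsorbed particles has no limit to find.

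The team should instead zero both signals just before binding and check that log ΔD against log |Δf| gives slopes near 0.85. It should fit ΔD = a|Δf|^0.85, confirm that ΔD/|Δf|^0.85 stays flat as vesicles accumulate, and compare a, reporting the exponent, units and range.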